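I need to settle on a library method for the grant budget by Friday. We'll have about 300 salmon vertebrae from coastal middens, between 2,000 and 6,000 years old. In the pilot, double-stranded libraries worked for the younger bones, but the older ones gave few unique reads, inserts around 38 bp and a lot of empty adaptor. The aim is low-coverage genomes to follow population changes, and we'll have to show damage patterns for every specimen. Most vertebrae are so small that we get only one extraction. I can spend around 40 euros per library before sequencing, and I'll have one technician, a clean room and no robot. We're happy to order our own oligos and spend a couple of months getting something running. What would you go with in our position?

I'd use the Santa Cruz Reaction (Kapp and colleagues, 2021), without UDG, for all 300. As a single-stranded method, it recovers short, nicked molecules that your pilot probably lost, and it's quick enough for one technician working by hand. Skipping UDG preserves the damage signal, and you can use transversions for the population analyses.

It should fit within 40 euros including indexing and cleanup, but get a quote now for the modified oligos, which are the main upfront cost. Budget for about 360 libraries to cover blanks and repeats, with unique dual indexes and a uracil-tolerant polymerase.

Spend the setup months testing a dozen extracts across your age range and titrating adapters to input, since dimers can still be troublesome. Use an extraction that retains very short fragments, set PCR cycles by qPCR, and keep half of each extract. Screen everything shallowly, checking for C-to-T at both ends, before paying for depth.

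The main alternative is ssDNA2.0, which can do better with the poorest extracts but takes more labour, so I'd reserve it for important failures. Double-stranded libraries would do for the younger bones alone, but mixing methods by age would confound the changes you want to measure.

If dimers push you towards a topoisomerase-based method (TACS-TOPO), use a dSpacer in the first adapter and omit UDG and APE 1. Digesting a uracil adapter suppresses dimers better at very low input, but also attacks the sample's uracils and can erase the 3′ damage signal.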